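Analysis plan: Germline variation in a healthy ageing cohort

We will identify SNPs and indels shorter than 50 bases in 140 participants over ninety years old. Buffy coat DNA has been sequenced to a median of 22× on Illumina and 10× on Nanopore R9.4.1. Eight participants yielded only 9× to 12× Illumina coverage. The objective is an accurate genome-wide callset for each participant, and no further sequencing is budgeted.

The conventional approach would submit all reads to a joint caller, but it wrongly assumes that extra evidence is harmless. Where short reads suffice, low-depth Nanopore data add spurious candidates and discordant alleles in repetitive sequence. Near our median depth, error could approximately double, with indels worst affected, even under a model trained for that combination.

Inputs will therefore be assigned by measured depth. Participants above approximately 15× Illumina will receive Illumina-only calls. The eight below it will be called jointly, because the additional coverage should outweigh its noise. Gains for the remainder would require around 20× to 30× Nanopore and would chiefly concern SNPs and duplicated regions.

Because evidence across laboratories is inconsistent, the analyst will first verify both assignments. A reference sample absent from training will be downsampled to each depth profile and called per platform and jointly. SNP and indel F1 will be computed overall and for homopolymers, tandem repeats and duplications. Joint calling will be accepted only where (1 − joint F1)/(1 − better single-platform F1) is less than one for both variant classes.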